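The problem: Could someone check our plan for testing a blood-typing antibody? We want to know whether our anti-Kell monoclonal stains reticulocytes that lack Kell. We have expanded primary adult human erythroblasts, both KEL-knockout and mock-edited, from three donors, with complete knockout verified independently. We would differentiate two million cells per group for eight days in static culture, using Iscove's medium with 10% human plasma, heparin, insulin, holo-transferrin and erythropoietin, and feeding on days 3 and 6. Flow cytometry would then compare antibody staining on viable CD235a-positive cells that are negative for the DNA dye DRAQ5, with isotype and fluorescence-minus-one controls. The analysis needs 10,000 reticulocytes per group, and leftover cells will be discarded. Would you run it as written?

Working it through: What we'll end up recording is antibody fluorescence on knockout reticulocytes, set beside the mock cells and background controls. So let's see whether that could be high without real binding, or low despite it.

Could the knockout cells still carry Kell? Protein left over from before editing would matter, but complete knockout has been verified independently, and further growth only dilutes any remnant. Could they pick it up from the human plasma? That happens with Lewis antigens, but Kell is, as a matter of known biology, a membrane-spanning protein made by the cell itself, so I'd drop that too.

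Then the events have to be reticulocytes. CD235a establishes the lineage, DRAQ5 removes erythroblasts and extruded nuclei, and the viability gate removes sticky dead cells. Donor red cells carried through isolation would look similar and bear Kell, but expansion should have diluted them heavily. Dye spillover and general antibody stickiness are what the fluorescence-minus-one and isotype controls are there to reveal.

A blank result could mean the antibody simply didn't work, or that a donor lacks the particular Kell antigen it recognises. Either would also leave that donor's mock cells blank, so the design already stops us from mistaking failure for specificity.

That leaves getting enough cells. Ten thousand is half a percent of the starting two million. Even with no growth, only 10% enucleation and half the cells lost in handling, we'd have 100,000, enough to cover the control tubes. Plasma, insulin, transferrin and erythropoietin are conventional support for this stage, and eight days should give useful enucleation. Kell-null people make circulating red cells, so I don't expect the knockout to block it. Static culture may give imperfect yields and immature reticulocytes, but nobody needs to filter, store or transfuse these, and the mock cells will show whether antigen is detectable at that maturity.

I'm fairly confident this will answer the question, with a comfortable margin on cell numbers. Yes, I'd run it as written.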